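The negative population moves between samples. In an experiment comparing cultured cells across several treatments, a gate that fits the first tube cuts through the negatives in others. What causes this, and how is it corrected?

Most often, the treatments have changed the cells' autofluorescence. Cells that become larger, more granular, stressed or senescent glow more, especially in violet- and blue-excited channels, and some drugs are themselves fluorescent, sometimes in channels you wouldn't expect from their excitation peak. The next likeliest cause is a change in nonspecific staining, from more dead cells, increased Fc receptors, or unequal cell numbers and washing. After that, consider spillover from another marker that changes with treatment, and instrument drift.

The quickest test is to run unstained cells from every treatment. If they move too, it is autofluorescence or the compound. If they stay put but that treatment's fluorescence-minus-one (FMO) control moves or widens, it is spillover. If only the fully stained sample moves, it is nonspecific binding or real expression. Rerun the first tube at the end and plot fluorescence against time to check for drift.

For autofluorescence or drug fluorescence, set gates from treatment-matched FMOs (or GFP-negative cells for a GFP reporter) using one rule, such as the 99.5th percentile. Do this at each dose, since a gate set on vehicle cells can turn rising background into a false dose response. Next time, move the marker to a bright red-excited dye such as APC, or use autofluorescence extraction on a spectral instrument. For nonspecific staining, exclude dead cells and doublets, block Fc receptors where relevant, titrate the antibody, and standardise cell number, volume and fixation. For spillover, check compensation with single stains at least as bright as your samples. Compensation won't remove spreading, which needs an FMO gate or a different fluorochrome pairing. For drift, clean the fluidics, keep settings fixed and randomise tube order.

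Avoid moving gates by eye or simply aligning the negative peaks, because a whole population can really gain a little expression. When the population shifts as one, report its median fluorescence minus that of its matched control instead of percent positive. If you can't tell weak expression from stickiness, use identically treated knockout cells or an independent assay.

For data already collected without matched controls, a population known to be negative within each tube is the best available reference, but treat small differences cautiously.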